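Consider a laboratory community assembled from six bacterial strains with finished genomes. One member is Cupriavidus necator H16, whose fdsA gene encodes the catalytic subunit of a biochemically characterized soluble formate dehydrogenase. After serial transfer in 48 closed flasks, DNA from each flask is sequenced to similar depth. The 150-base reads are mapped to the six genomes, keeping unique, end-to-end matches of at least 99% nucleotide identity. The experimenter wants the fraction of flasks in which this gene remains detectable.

The calculation follows from where a matching read can originate. Reads assigned to a gene consist of its true reads plus any wrongly recruited from other genes, so the observed count is T + W.

In a protein search of unfamiliar genomes at around 30% identity, wrong assignments can be substantial. NuoG of complex I retains the formate dehydrogenase fold without the metal ligand, and a divergent NuoG may match an enzyme reference better than the available NuoG references. Removing that contribution requires examining the ligand position in each candidate.

Here, every source genome is known, and a read must match uniquely at 99% nucleotide identity. A nuoG read has its own exact source in the reference and is far too different from fdsA to meet that threshold. W is therefore effectively zero, and the observed count estimates T. The target's identity as an enzyme is already established, so inspecting its ligand would add nothing.

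Ordinary counting follows. Apply the same detection threshold to each flask, count the n flasks in which fdsA passes, and report n/48.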